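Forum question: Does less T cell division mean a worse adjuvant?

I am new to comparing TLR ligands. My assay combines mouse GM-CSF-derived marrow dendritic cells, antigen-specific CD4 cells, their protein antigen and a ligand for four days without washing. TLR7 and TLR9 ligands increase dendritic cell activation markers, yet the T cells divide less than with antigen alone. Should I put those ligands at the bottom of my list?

Best answer: Not on that evidence. The activated dendritic cells secrete nitric oxide and prostaglandin E2, both of which restrain T cells. Trying only a nitric oxide synthase inhibitor will rescue so little that you might wrongly dismiss suppression. Adding IL-2 will not fix it either.

Start fresh cultures in four versions: solvent, L-NMMA at 40 μM, the cyclooxygenase inhibitor indomethacin at 10 μM, and the pair together. Each version needs ligand-free and antigen-free controls. After four days, assess division, live numbers and CD4 death, and assay the medium for nitrite and prostaglandin E2. Normalise to antigen alone within each version, as that response also rises with the drugs.

The pair reveals how well a ligand stimulates once suppression is eased, but this is not necessarily its true rank. Report the untreated suppression too. A ligand that suppresses less and induces less of both mediators may do better in an animal. That association is not well established, so check expansion in immunised mice near day eleven. Day four can be too early to separate them.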